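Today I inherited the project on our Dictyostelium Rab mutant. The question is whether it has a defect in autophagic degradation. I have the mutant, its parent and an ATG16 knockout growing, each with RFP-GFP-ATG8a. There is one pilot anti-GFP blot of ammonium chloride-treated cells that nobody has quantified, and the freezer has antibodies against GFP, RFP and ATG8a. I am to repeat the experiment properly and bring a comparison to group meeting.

A rushed analysis could report that all three strains are alike, because it would score free GFP at 27 kDa and find next to nothing. It would also pass over the band near 54 kDa as half-digested reporter. Yet that band can be the very product I need, since the two fluorophores can remain linked after ATG8a is gone.

First, I'll give each strain two rounds of 100 mM NH4Cl, two hours per round, and keep untreated cells alongside. Slowing lysosomal digestion lets the product accumulate.

Second, I'll calculate fragment masses from our construct, linkers included, and preserve the membrane from 20 to 100 kDa.

Third, I'll establish what each band is. The complete fusion, around 70 kDa, should bind all three antibodies. Linked RFP-GFP should bind anti-GFP and anti-RFP but not anti-ATG8a. Any free GFP should bind anti-GFP alone.

Fourth, I'll measure the two upper bands on the anti-GFP blot, subtract background and work out this value for each lane:

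Fraction cleaved = RFP-GFP / (RFP-GFP + complete fusion).

The ATG16 knockout must score lower than the parent before I interpret the Rab mutant. My expectation comes from a single construct and treatment, and our linker might behave differently. The knockout needn't reach zero, as such cells still make some autolysosomes.

Fifth, I'll look at 27 kDa. A blank there doesn't mean the experiment failed. If there is a band and the controls show that it depends on autophagy, I'll add it to the top and bottom of the fraction.

Finally, I'll image live treated cells and count red-only puncta as a share of red-only plus yellow ones. Imaging and blot should agree on the direction of any change, though its size may differ. At group meeting I'll present the fraction as a reasonable index for strains treated alike, without claiming a degradation rate.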